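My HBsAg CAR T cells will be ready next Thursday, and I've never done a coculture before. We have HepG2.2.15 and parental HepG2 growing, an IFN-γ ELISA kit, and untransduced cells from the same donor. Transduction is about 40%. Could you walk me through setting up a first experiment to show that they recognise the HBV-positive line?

On Wednesday, seed each line at 30,000 cells per well in a flat-bottom 96-well plate, ideally collagen-coated, without G418. Rest the T cells overnight without IL-2 or beads.

On Thursday, replace the medium with 200 µl of cytokine-free T cell medium containing 75,000 T cells, roughly one CAR-positive cell per seeded target. Include half and double that dose. Test CAR and equal numbers of untransduced cells against both lines in triplicate, alongside T cells alone, targets alone and a PMA/ionomycin positive control. HepG2.2.15 continually sheds HBsAg particles that may trigger the CAR, so also test its cell-free supernatant without targets.

After 24 hours, spin the plate and collect 150 µl. Assay neat and at 1:10, freezing the remainder. CAR-specific IFN-γ on HepG2.2.15, well above the negative controls, shows a response to cells, particles or both.

Surface HBsAg is sparse on this line, so set up a second plate for 48 to 72 hours. To claim recognition of the cells themselves, stain for surface HBsAg and count surviving targets for selective killing.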